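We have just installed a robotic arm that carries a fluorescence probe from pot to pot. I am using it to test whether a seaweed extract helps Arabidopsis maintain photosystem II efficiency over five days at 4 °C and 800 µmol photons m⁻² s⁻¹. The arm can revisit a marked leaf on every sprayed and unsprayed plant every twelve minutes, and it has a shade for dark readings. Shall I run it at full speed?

No, begin with one circuit every 60 minutes. Each visit gives that leaf a saturating pulse, and faster repetition can markedly depress photosynthesis in chilled, brightly lit plants despite contributing little light. You might end up testing whether seaweed protects against your probe. Limit daytime shading to about two minutes, as longer spells can cause stress of their own.

Evidence for the exact cutoff is slight, so leave some pots in each treatment for predawn visits only. Compare Fv/Fm each day and ΦPSII at the finish, and slow the circuit if the routinely visited leaves trail.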